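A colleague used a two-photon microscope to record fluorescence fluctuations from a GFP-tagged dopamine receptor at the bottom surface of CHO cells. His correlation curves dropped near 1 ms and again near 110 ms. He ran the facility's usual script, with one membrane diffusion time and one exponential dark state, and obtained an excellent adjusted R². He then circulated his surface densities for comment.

These densities depend on an untested reading of the first drop. Two-photon excitation is confined, but it still extends a micrometre or more axially, far beyond a 10 nm membrane. Receptor diffusing on internal membranes can give a millisecond decay without any cleaved GFP. The script would absorb this into its dark state and count those molecules as surface protein.

The decisive step is to enlarge the observation volume. With no pinhole to open, he should underfill the objective, recalibrate, and keep the focal intensity comparable, since photophysics can depend on it. A diffusion time will grow with the spot, while a blinking time should hardly move.

If it grows, he should refit with a sum of slow 2D and fast 3D diffusion, multiplied by a dark-state factor initialized at 5–10 µs and held well below the fast time. Weighted residuals should guide the comparison, because both models can score an excellent R². The densities then come from the slow share, provided the two pools are equally bright. If the time stays put, his original reading stands.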